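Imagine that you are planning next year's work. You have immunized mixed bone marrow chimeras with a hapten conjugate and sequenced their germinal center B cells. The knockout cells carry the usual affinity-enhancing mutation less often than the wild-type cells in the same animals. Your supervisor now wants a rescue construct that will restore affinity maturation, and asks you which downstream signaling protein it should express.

First establish that there is something to rescue. Competition can make selection of the wild-type neighbors more stringent, so normal knockouts look defective even after you subtract a control gap. Build parallel chimeras, replacing knockout marrow with wild-type littermate marrow and matching everything else. Compare mutation frequencies across mice, with confidence intervals: knockout against littermate, then neighbor against neighbor. If the knockouts fell, pursue the rescue. If only the neighbors rose, study the competition instead. The evidence for such shifts rests on one receptor, so let your own animals decide.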